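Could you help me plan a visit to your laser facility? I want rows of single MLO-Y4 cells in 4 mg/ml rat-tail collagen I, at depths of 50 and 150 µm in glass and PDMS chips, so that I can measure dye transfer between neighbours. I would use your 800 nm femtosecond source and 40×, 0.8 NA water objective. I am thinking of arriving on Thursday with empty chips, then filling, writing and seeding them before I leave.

Please fill the chips on Wednesday. If you write as soon as this collagen has gelled, the channels will close as the bubbles collapse and leave you nowhere to put the cells. Written a day after gelation, they stay open.

1. Treat the glass and PDMS with aminosilane followed by glutaraldehyde to help keep the collagen attached.
2. Cast on Wednesday morning, including a spare chip, and keep everything hydrated for a full 24 hours after it sets.
3. On Thursday, use 1.2–1.4 W. At 50 µm deep, exceeding roughly 2 × 10⁵ J/cm² produces cavitation and lumens of 8–10 µm. Lower doses leave tracks no more than a micrometre wide.
4. Calibrate both depths in the spare chip, since the same dose gives a narrower channel at 150 µm. Aim for 8 µm, because 12 µm lets several cells in together.
5. Write your rows, let the bubbles clear, and inspect them by confocal reflectance.
6. Perfuse fluorescent beads of around 0.5 µm while there are no cells to block them, and then seed the chips that show flow.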